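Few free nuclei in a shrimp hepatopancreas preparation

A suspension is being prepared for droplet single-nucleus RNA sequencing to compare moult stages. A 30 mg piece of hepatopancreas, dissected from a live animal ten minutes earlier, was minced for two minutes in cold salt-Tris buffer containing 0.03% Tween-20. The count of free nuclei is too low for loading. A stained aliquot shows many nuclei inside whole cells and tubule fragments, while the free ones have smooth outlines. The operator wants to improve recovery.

The likely cause is incomplete lysis. Keep the Tween-20 and give the tissue the standard treatment.

Detergent becomes a hazard when hepatopancreas has been frozen. Thawing in buffer then releases the nuclei by itself, and Tween can destroy them, giving a low count with ruptured or blebbing survivors. Such material calls for brief disruption without detergent. This sample, however, came directly from a live animal, so no freezing has opened its cells. The microscope agrees, because the missing nuclei are visibly trapped and the released ones are undamaged.

Continue mincing on ice in the same buffer until the total reaches five minutes, and examine another stained drop. If many whole cells remain, continue towards ten minutes, stopping once most nuclei are free or if their outlines begin to bleb. Filter the suspension, add cold wash buffer containing RNase inhibitor, and centrifuge at 500 g for five minutes at 4°C. Resuspend and recount, then use the same timing for the remaining animals.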